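For a woman of 85, a lung reference pooled across ancestries can predict a larger volume than any of the earlier group references. The ancestry mix of its data changes with age, and the curve probably mistakes that for ageing.

I also read about strips that separate blood. Their plasma zone looks even, yet yields most protein beside the red cells, for unknown reasons. Move the cut and the donor seems to change. In both, a shift in what gets sampled passes for biology.

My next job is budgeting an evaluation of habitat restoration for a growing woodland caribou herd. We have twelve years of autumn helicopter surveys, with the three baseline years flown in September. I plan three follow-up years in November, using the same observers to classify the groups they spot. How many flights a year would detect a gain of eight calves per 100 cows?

I would be counting whichever animals show themselves in two different months, and if that selection changes, my average follows it. Month is my age axis or cutting position, and the visible groups are my piece of strip.

Neither analogy gives the direction. In caribou, observed ratios can climb through autumn even while calves die, possibly because mothers join conspicuous groups late. Limited evidence puts this near ten calves per 100 cows a month in growing herds. That could credit restoration with my entire target gain, however often we fly.

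So I can't call November conservative. I'll book September, then calculate replication from the variation among date-matched surveys. Failing that, I'll fit our old ratios against day and year, keeping growth and decline periods apart, and subtract the daily slope times the delay. I'll repeat that at both confidence limits and include the spread in the power calculation, since extra November flights won't remove it.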